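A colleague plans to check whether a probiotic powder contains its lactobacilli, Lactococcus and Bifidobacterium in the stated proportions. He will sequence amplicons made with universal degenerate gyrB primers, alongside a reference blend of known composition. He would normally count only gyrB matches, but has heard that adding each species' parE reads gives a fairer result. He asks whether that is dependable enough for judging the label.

Only the reference blend can justify that much trust. Bifidobacterium should yield just gyrB, whereas the Firmicutes can also yield parE, so discarding it could make a correct powder look short of some strains.

He should assign against both genes, sum them per species without halving, and divide by all gyrB and parE reads. Summing is reasonable but might be no more accurate, and some parE-rich species still read low. He should score the reference blend both ways, retain the sums unless they agree less closely, and withhold a verdict on any species still severalfold out.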